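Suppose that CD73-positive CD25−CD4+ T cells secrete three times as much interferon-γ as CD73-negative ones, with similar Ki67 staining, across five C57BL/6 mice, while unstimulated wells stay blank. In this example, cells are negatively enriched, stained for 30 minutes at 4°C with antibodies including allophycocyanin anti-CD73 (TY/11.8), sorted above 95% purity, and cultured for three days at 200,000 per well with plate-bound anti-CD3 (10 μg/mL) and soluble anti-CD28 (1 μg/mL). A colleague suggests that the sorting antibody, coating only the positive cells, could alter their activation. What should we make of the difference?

The sorting antibody does accompany only the positive cells into culture. Little signalling occurs at 4°C, and free antibody is washed away. After warming, the bound remainder can be internalised, shed or diluted by division. To explain a threefold difference, it would have to provide substantial costimulation or persistently block production of suppressive adenosine. Neither is likely from a single coating, with few Fc receptor-bearing cells to crosslink it and strong CD3/CD28 stimulation already present.

The interferon-γ then accumulates for three days, less whatever is consumed or degraded, so its concentration reflects cell number as well as output per cell. Ki67 does not count survivors, but equal seeding and similar staining make a threefold difference in numbers unlikely.

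The more consequential step is the sort itself. Removing CD25-positive cells excludes most regulatory cells but retains memory cells, which tend to fall in the CD73-positive gate, leaving the negative fraction more naive. Memory cells make interferon-γ much more readily, which could easily account for the gap.

The difference is best read as a real property of the CD73-positive population, and the antibody is an unlikely cause. It does not show that CD73 drives secretion. Comparing fractions matched for CD44 and CD62L would establish whether CD73 marks anything beyond prior antigen experience.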